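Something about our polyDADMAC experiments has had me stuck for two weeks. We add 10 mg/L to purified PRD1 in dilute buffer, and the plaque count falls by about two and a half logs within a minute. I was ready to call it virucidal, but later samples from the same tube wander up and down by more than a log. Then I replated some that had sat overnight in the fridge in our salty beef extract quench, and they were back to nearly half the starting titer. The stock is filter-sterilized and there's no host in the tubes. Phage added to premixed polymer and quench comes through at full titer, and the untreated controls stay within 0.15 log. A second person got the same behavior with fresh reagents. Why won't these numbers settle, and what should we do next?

Your best bet is reversible aggregation. PolyDADMAC is a strong polycation that sticks negatively charged virions together, and a clump of hundreds gives one plaque. Small differences in mixing and time in quench break the clumps up to different degrees, so the counts wander. Overnight, salt and beef extract release them. With no host present, that recovery means nearly half were never killed, so true inactivation is at most about 0.3 to 0.4 log. Your premixed control shows that the quench stops free polymer, but says nothing about how fast it undoes existing clumps.

Polymer-coated phage may also be sticking to tubes and tips, or bound polymer may be blocking attachment to the host.

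To separate these, treat one tube and sample it before quenching. Spin an aliquot at about 10,000 g for 10 minutes alongside an untreated control, then put the supernatant, the pellet and an unspun aliquot into quench. Elute the emptied treatment tube with quench too. Plate everything immediately and after a night in the fridge. Recovery from the pellet indicates aggregation, from the wall indicates adsorption, and delayed recovery in the supernatant suggests coated virions or small clusters. Dynamic light scattering would confirm clumping if your titer is high enough.

Then build the release step into your assay. Compare 1, 4, 24 and 48 hours in quench and use the point where counts plateau. If release is slow, try 0.5 to 1 M NaCl or a competing polyanion such as polystyrene sulfonate, checking that phage and host tolerate it. Use polypropylene, standardize the mixing, and sacrifice a whole tube per time point by adding quench directly, which also captures phage on the walls.

If a deficit persists, run qPCR on the same samples. Missing genomes suggest physical loss, while fewer plaques per genome in a well-dispersed sample suggest inactivation. For now, report a largely reversible loss of plaque-forming units.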